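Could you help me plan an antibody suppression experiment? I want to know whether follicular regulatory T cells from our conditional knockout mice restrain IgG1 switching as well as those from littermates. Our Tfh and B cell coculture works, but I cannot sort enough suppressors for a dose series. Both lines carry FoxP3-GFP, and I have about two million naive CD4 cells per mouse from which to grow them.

Most people would first induce Tregs, then push them towards CXCR5 with IL-6, IL-21 and IL-2 blockade. Tregs purified from immunised mice can take those cytokines, but cultured ones largely lose FoxP3. Poor suppression could then reflect lost identity and tell you little about your gene.

Grow each genotype in one uninterrupted culture:

1. Activate 4×10⁴ naive cells per flat-bottom 96-plate well in 200 µL complete RPMI, on anti-CD3 and anti-CD28 coated at 2 µg/mL apiece.
2. From the outset, supply only TGF-β (try 5 ng/mL) and antibodies against IFN-γ and IL-4 (try 10 µg/mL each). TGF-β provides both markers.
3. Leave IL-2 to the cells. Supplementing it costs CXCR5, and neutralising it costs FoxP3.
4. Sort CXCR5+GFP+ cells at 3.5 days. Budget on about two-fifths of littermate cells, but verify this, since the yield is known from only one group.
5. Confirm FoxP3 protein, high Bcl6 and PD-1, and low CD25 in both genotypes.

Then titrate equal numbers into your cocultures and compare IgG1 switching against wells without suppressors.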